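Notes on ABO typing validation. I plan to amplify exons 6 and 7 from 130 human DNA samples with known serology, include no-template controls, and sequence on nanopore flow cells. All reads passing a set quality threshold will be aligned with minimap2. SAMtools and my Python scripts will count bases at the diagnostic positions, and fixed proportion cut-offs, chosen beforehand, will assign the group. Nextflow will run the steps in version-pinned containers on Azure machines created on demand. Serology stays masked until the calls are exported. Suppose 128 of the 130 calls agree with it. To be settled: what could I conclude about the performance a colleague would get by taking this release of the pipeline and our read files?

The signal starts as ABO alleles in genomic DNA and passes through PCR and sequencing. Along the way, an allele can amplify poorly, a base can be miscalled, and variants outside exons 6 and 7 are left behind. These losses could explain the two disagreements, but they are already fixed in the read files. A colleague starting from those files inherits exactly the same evidence.

The question is then whether a different machine or a repeat run could send that evidence elsewhere. The quality filter keeps the same reads each time. Minimap2, with the same version, reference, settings and input, gives repeatable alignments, and SAMtools and the scripts reduce them to integer counts. Any depth cap could make read order matter, but would have to shift a proportion across a cut-off to change a call. Among hundreds of reads, a few differences move a proportion by roughly a percentage point, whereas genotypes generally sit tens of points apart. Only an already borderline sample would be vulnerable. No random subsampling is described, the containers pin the software, and hardware-sensitive basecalling is already finished. Changing Azure machines should therefore affect run time rather than blood groups.

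The last step compares calls with serology. Because the cut-offs were chosen beforehand and serology was masked, the agreement has not been inflated by tuning to these samples.

A colleague using this release, with its reference and settings, on these read files should therefore obtain the same calls: 128 of 130 concordant, or 98.5%, with the same two discrepancies. That demonstrates computational reproducibility and adds no independent evidence of accuracy. For new, comparable samples processed in the same way, the original result supports a 95% confidence interval of roughly 95% to 99.6%.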